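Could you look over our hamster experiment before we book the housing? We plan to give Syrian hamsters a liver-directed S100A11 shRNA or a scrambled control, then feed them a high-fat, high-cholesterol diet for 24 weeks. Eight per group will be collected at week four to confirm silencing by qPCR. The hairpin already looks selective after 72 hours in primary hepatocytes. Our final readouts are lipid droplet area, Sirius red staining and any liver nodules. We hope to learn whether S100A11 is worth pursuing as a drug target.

Blot the week-four livers for S100A10 protein alongside S100A11. In mice, keeping S100A11 suppressed in the liver can partly deplete S100A10 even though its mRNA and short hepatocyte experiments look normal. Both of your checks could therefore pass with two proteins reduced. Support for this is narrow and the mechanism is unknown, so your blots must decide whether hamsters behave similarly.

1. Confirm that each antibody recognizes the hamster protein without detecting its paralog. Prepare protein and RNA from every treated and control liver, and measure both genes both ways.

2. Divide each normalized value by the scrambled-control mean. If only the S100A10 protein declines, the loss is probably post-transcriptional. If its mRNA declines too, investigate hairpin cross-targeting or transcriptional regulation.

3. Repeat the measurements at week 24, because silencing can weaken considerably. Continue even if fat is unchanged at week four, as a benefit may need months to appear.

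4. Reserve housing for an S100A10-only knockdown group, and run it if the protein falls, matching the depletion as closely as you can. Laboratories have reached opposite conclusions about its effect on steatosis. If these hamsters store less fat, secondary loss may be inflating your benefit. If they store more, it may be masking some.

5. Test attribution by returning S100A10 to control levels during S100A11 knockdown, and try an independent hairpin. Subtracting one group's effect from another's would assume an additivity you have not shown.

6. Record tumor number and volume separately, and interpret Sirius red cautiously. S100A10 loss lessens fibrosis yet encourages tumors in fatty mouse liver. It could supply part of your collagen improvement and cancel a drop in tumor number.

Unless S100A10 is preserved or restored, report what the shRNA treatment did, along with these caveats and the steatosis result from the added group. A flat nodule count alone should not rule out S100A11 as a cancer target.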